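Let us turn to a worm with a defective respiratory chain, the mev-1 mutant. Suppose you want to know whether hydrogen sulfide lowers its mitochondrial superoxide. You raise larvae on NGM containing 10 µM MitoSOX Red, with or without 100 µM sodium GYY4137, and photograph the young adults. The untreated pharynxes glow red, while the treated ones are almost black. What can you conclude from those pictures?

About superoxide, you can conclude nothing yet. This donor can quench the dye right there on the agar, and a worm that gets no working probe looks dark whatever its mitochondria are doing. Would an oxidant control save you? No, because that plate has no donor on it.

The evidence is only qualitative and the chemistry is unsettled, so see for yourself. Leave out the animals. Make four seeded plates, with vehicle or donor, each with and without dye, and compare color and fluorescence after your usual incubation. Make the same four in buffer, with xanthine and xanthine oxidase to light the probe up. Subtract from each dye reading its matching blank, then divide donor by vehicle. If you reliably get less than one, the reagents cannot share a plate.

So treat first and stain afterward. Wash three times in M9, stain both groups in darkness on donor-free plates, and allow an hour on plain food before imaging. Pilot this, and keep staining short, because the drug's effect may fade. Before believing a decrease, check donor carryover, membrane potential and an independent redox sensor.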